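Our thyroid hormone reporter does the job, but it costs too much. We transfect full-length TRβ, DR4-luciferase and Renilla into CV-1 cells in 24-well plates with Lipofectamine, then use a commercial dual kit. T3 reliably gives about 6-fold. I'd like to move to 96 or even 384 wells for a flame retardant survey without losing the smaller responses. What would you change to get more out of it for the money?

I'd move to 96 wells, transfect in bulk and cut the detection cost, keeping CV-1 and your constructs at first. A 6-fold window is tight for 384 wells, which rarely pays without automated dispensing.

1. Transfect one batch in suspension and dispense about 10,000 cells with 50 to 100 ng DNA per well into white plates. Sharing one transfection reduces the scatter that hides small responses.

2. Compare linear PEI, at about 3:1 to DNA by mass, with Lipofectamine. It costs almost nothing. If CV-1 take it poorly, try HEK293T.

3. Lyse in 20 µl and use about 25 µl of each kit reagent, a quarter of the standard volume. Homemade luciferin and coelenterazine buffers save more if you have injectors. With bulk transfection, you can also screen with firefly alone plus resazurin for viability, keeping dual readings for confirmation.

4. Widen the window by using stripped serum, if you don't already, since residual thyroid hormone raises the baseline. Titrate TRβ from 1 to 20 ng per well, with and without RXRα.

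5. Test compounds both alone and with T3 near its EC50, because flame retardants may well show antagonism. Use six or seven concentrations in triplicate, up to about 10 to 30 µM as solubility allows, with DMSO constant at 0.1%. Put vehicle and T3 controls on every plate and fill the outer wells with buffer.

Before the survey, compare T3 curves in the old and new formats on three days. Look for a similar EC50, well CVs around 10% and a Z′ near 0.5. Include a T3 dose giving only 1.5-fold, which directly tests whether small responses survive. If they don't, add replicates or restore Renilla.

Recheck hits against constitutive firefly luciferase, since toxicity and enzyme inhibition both mimic antagonism. For hundreds of compounds, a stable reporter line such as GH3.TRE-Luc becomes worthwhile, though it reports on endogenous rat receptors.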